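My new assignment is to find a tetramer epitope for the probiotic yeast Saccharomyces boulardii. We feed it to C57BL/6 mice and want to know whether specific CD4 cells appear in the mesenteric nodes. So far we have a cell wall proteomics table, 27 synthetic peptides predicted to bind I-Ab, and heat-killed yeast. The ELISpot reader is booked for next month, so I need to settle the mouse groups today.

The decision that matters most is what to inject. Whole yeast is tempting, but it would probably scatter the response over many epitopes, leaving a useful one with only a few spots. Priming with peptides makes the relevant cells plentiful. Recalling them with whole killed yeast then tells me whether the epitope is processed from the organism.

I am borrowing this from limited experience with a bacterium, so I must establish the yeast dose and confirm the outcome myself.

1. I will prioritize abundant wall and secreted proteins, avoiding cleaved signal sequences and peptides likely to bind in two registers.

2. Three groups will each receive nine peptides under the skin, at 100 µg apiece, with 25 µg LPS in incomplete Freund's adjuvant. A fourth will receive the same emulsion without peptides.

3. Twelve days later, each well will get 500,000 purified CD4 cells from draining nodes and spleen, plus 300,000 irradiated naive splenocytes.

4. My separate stimuli will be three-peptide subpools at 25 µg/mL, killed yeast, no antigen, an unrelated peptide and ConA. Yeast can activate innate cells, so I will run a dilution series and choose the dose that best distinguishes primed from control mice. IFN-γ development follows at roughly 46 hours.

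5. Promising trios will go into fresh mice, followed by single peptides where needed, since a yeast well cannot tell me which member worked.

6. I will subtract unstimulated counts and keep only candidates whose peptide and yeast responses both exceed the adjuvant controls. Bright peptide wells cannot make up for negative yeast wells.

7. I will request two tetramers if funds allow, feed yeast, and magnetically enrich binders from mesenteric nodes. Success means more CD44-high CD4 binders than after sham feeding, with negligible CD8 staining.

Until that last step, I can claim only that the epitope is presented from cultured yeast.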